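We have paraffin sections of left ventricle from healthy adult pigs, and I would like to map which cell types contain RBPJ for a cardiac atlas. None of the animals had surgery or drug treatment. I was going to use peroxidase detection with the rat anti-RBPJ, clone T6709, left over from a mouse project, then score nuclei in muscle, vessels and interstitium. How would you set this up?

Build the atlas with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, after confirming that it works in pig. In sections, T6709 appears to follow Notch activation. It leaves resting adult mouse heart nearly blank although RBPJ is present, so your map could omit cell types that contain the protein. Start D10A4 at 1:300 overnight at 4°C, following heat retrieval at pH 9.

This advice comes mainly from mouse, and laboratories disagree, so compare both clones on adjacent sections. Include Notch-active tissue to show that your T6709 works.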